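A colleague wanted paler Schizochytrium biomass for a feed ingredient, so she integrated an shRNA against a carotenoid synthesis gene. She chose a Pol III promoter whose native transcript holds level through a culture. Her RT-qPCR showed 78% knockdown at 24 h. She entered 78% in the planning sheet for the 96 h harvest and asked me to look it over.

Figures like hers come from sampling young cultures, before silencing has weakened. In Schizochytrium, shRNA knockdown fades even when the promoter's native transcript stays level, possibly because the host has no RNA-dependent RNA polymerase (RdRP) to amplify the signal. Supplying one recovers roughly 20% at 96 h, which offers a provisional discount. She should subtract 20 points, or divide by 1.2, and enter "about 58–65%, estimated". The size of the loss is less certain than its direction, so she should also measure the transcript at harvest.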